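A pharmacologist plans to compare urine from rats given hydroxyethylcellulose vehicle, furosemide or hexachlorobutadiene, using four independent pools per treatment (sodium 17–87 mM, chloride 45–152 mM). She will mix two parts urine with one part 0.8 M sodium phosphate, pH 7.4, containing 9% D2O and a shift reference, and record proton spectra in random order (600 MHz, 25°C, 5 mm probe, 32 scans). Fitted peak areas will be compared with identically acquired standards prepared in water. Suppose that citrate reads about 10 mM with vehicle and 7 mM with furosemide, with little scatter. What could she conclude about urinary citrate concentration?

An NMR peak's area is proportional to the number of protons producing it, but the response also depends on the sample. Dissolved salt raises conductivity, which loads the probe, lengthens the pulse needed for a given flip angle and weakens the received signal. It is therefore reasonable to ask whether saltier urine could make citrate appear 30% lower.

The relevant comparison is between the final mixtures. Each contains about 0.27 M phosphate, which brings roughly 480 mM sodium. After dilution, the urine adds only 11–58 mM sodium and 30–101 mM chloride. Total sodium thus runs from roughly 490 to 540 mM, a spread of about 10% between the extremes, and the shared buffer dominates the conductivity. In a 5 mm probe, the remaining variation should change the response by a few percent as a rough estimate, far short of 30%. Modest broadening lowers a peak's height while preserving its area, and fitting accommodates small movements of the citrate resonances.

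The standards in water differ more in salt than the urines do from each other. Any resulting calibration offset affects the absolute values, but applies almost equally to both groups and cancels in their ratio.

She can conclude that urinary citrate concentration is about 30% lower with furosemide than with vehicle, at approximately 7 versus 10 mM on her calibration. Close agreement among four independent pools per treatment, measured in random order, supports this as a real difference in concentration between the urines.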